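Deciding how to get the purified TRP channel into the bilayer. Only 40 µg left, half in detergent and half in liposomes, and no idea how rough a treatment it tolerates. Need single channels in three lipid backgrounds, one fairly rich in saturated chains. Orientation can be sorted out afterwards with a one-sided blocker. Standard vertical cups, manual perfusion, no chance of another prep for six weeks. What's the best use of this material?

I'd fuse the proteoliposomes into painted bilayers and hold the detergent half in reserve. Fusion is gentle, and 20 µg goes a long way at tens of nanograms per attempt. Keep a working portion on ice and snap-freeze the rest in single-use aliquots, after checking that one survives thawing. If the detergent stock is already frozen, leave it. Otherwise, reconstitute most of it soon, as it's unlikely to last six weeks.

First check that your saturated lipid dissolves in decane, as DPPS won't. If it doesn't, dry an aqueous lipid suspension over the aperture, rehydrate, push buffer through and reseal with plain decane, making all three backgrounds this way. Fuse the channel in afterwards, since drying may kill it. Incorporation is uncertain beyond 20% DPPS, so check with a lipid-sensitive reporter such as gramicidin in a spare cup.

Start with your easiest fluid mixture, after checking protein-free blanks. Use 10 mM HEPES, pH 7.4, with 500 mM KCl cis and 100 mM trans, plus the agonist and any PIP2 your channel needs. Add 0.5 to 1 µL of diluted vesicles near the aperture and stir. At the first opening, stop stirring and raise the trans salt to match, which limits further fusion without risking perfusion. Apply the blocker last.

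If nothing appears in 15 minutes, steepen the gradient, then try brushing vesicles directly onto the aperture. Keep direct addition of highly diluted detergent stock as a last resort, with a detergent-only control.

Do the saturated mixture last, above its melting transition, since gel-phase membranes fuse poorly. Record all three backgrounds at that same temperature, because TRP gating is often temperature sensitive. If fusion still fails there, reconstitute a few micrograms of the reserve into that mixture.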